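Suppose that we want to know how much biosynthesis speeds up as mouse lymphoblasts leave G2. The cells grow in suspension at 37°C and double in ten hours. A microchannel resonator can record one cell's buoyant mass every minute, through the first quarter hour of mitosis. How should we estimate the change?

A weight is being asked to represent one process. Totals collect every contribution, and so flatter the one they are named after. Cysteine assays do this when a capping reagent draws in reversibly bound cysteine and reports it as free.

Here, cells swell on entering mitosis. Solutes, possibly ions, probably accompany the water and add weight, so the slope can exaggerate biosynthesis even while translation rises.

Therefore weigh cells with vehicle and with the swelling inhibitor EIPA, starting at 10 µM, one to four hours before mitosis. Verify suppressed swelling and preserved G2 growth. Compare mass-normalised slopes for the first 15 minutes of mitosis and the last 30 of G2. Use the inhibited ratio as the better estimate, provided that ten-minute O-propargyl-puromycin pulses show translation unchanged by EIPA.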